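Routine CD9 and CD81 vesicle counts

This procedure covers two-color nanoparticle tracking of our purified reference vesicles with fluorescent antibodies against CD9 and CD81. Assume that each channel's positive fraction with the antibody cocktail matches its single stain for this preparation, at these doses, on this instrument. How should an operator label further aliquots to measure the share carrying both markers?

1. Identify the label pair. MitoLite Deep Red needs to precede concanavalin A, because adding those two together leaves little or no MitoLite signal when JAr or bovine follicular fluid vesicles are tracked. This antibody pair already agrees with its single stains, which is the comparison that would expose such a loss.
2. Keep the preparation, doses and instrument settings as they are, since that agreement applies to these conditions.
3. Add both antibodies together, incubate as usual and measure. Staggering has no lost signal to recover here, so continue using the cocktail.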